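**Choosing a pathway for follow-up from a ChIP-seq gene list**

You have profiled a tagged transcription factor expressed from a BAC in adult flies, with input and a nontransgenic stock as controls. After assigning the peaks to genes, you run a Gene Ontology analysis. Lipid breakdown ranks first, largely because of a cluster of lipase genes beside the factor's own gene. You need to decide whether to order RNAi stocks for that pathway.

The usual approach is to pursue the top term, but that trusts peaks the controls may have failed to remove. Extra BAC copies can generate calls throughout the clone's source interval, making a neighboring gene family look like a regulated pathway.

Find the clone's boundaries and drop all peaks inside them. Build the motif from the rest, and readmit only independently supported peaks, for example those with a sharp summit over a strong match that is rare locally. Rerun the enrichment test, and order stocks on this basis only if the term survives.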